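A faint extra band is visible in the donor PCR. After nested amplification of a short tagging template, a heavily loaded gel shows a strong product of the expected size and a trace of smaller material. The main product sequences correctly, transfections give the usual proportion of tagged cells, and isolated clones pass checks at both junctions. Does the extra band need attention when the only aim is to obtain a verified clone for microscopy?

No, it doesn't need attention. A trace of smaller material on a heavily loaded gel is common after nested PCR, and is usually a misprimed product or primer dimer. Your main product is correct, tagging efficiency is normal and the clones pass at both junctions, so there is no reason to gel purify, reoptimise or repeat the transfection.

Go ahead with the clones you have. If you haven't already done so, these are the ordinary finishing steps for any tagged line:

1. Run one PCR across the insertion, with primers outside the homology arms and parental DNA alongside. The expected larger band without the parental band confirms there is no untagged copy, unless you expect one in a heterozygous diploid.
2. Sequence that product to confirm that the tag is intact and in frame, since an individual clone can carry a PCR error that is invisible in the bulk donor sequence.
3. Freeze two independent clones and image them beside the untagged parent at identical settings. Matching localisation in both, above the parental background, is what you want to see.

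I'd only revisit the band if it became a substantial part of a future prep and tagging efficiency fell. In that case, dilute the first-round product further and drop a few cycles, or cut out the main band.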